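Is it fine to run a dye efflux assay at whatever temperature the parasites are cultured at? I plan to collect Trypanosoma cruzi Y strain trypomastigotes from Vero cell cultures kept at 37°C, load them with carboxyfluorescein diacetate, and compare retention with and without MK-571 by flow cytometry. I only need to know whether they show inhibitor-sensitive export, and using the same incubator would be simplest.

Yes, for your cells it is.

Matching the culture temperature causes trouble with Y strain epimastigotes, which grow at 27°C. There, probenecid, indomethacin and azide shift few cells into the carboxyfluorescein-retaining gate, and the remedy is to assay at 37°C. Your trypomastigotes come from a 37°C culture, so the convenient choice is already the one to make. You don't need that temperature gain to hold in this life stage to justify it.

Separate the parasites from host cells and debris, then load them for 30 minutes in glucose-containing RPMI with 5 µM carboxyfluorescein diacetate. Wash and allow a further 30 minutes in medium without dye. Keep MK-571 present during both periods, and set the retaining gate from a vehicle control handled identically.

An MK-571 concentration of 200 µM works in epimastigotes. Start with that, and include a dead-cell stain to check how your trypomastigotes tolerate it. An aliquot read just after loading will reveal any difference in starting brightness.

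Go ahead and use your 37°C incubator.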